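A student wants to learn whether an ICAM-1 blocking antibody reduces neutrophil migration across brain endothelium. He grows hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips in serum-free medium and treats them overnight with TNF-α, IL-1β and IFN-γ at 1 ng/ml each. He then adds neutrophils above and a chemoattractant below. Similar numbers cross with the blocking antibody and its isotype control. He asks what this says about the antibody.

Question 1. What would be wrong with reporting that the antibody is ineffective?

That conclusion assumes the neutrophils crossed an endothelium. These cultures can lose cells overnight at only 50 to 100 pg/ml per cytokine, and he used at least ten times more. Neutrophils may have reached bare membrane, and large gaps may also have erased the chemoattractant gradient.

Question 2. What should he establish before testing it again?

He needs a dose that activates a continuous layer. He should try 0, 1, 10, 25, 50 and 100 pg/ml each, always apically, and search every live membrane for gaps by phase contrast before any assay. He can then check lucifer yellow permeability, nuclear counts and ICAM-1 relative to same-day controls.

Question 3. Which dose is likely to give the antibody a fair test?

About 10 pg/ml is the best candidate. Even 1 pg/ml can increase migration substantially, whereas 25 pg/ml disrupts most barriers. Evidence is limited to one line and platform, so he should confirm the choice and repeat the antibody comparison on chips with verified coverage.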